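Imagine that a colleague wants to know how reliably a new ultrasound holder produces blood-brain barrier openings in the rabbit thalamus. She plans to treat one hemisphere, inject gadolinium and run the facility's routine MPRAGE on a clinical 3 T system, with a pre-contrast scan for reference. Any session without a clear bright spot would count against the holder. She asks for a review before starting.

This plan could blame the holder for a limitation of the scan. At 3 T in macaque deep gray matter, openings can be nearly invisible on MPRAGE and yet plain on T1-weighted 3D turbo spin echo with variable flip angles (T1-SPACE). Possible explanations include loss of signal from flowing blood and a larger response to dilute gadolinium. Rabbits may or may not behave alike, so she should collect both scans before counting failures.

She can borrow the macaque protocol as a starting point. It uses a TR of 700 ms, a TE of 6.4 ms and 0.5 mm isotropic voxels, covering 128 × 128 × 96 mm. Baseline MPRAGE and any oxygenation imaging precede the injection, which is 0.2 mL/kg at around 2.5 hours after sonication. She must verify that this volume gives an appropriate rabbit dose at her product's concentration, and start scanning after the same interval every time.

For analysis, she should align the enhanced images with the baseline, follow the beam path and mark enhancement manually. Brightness on SPACE is not proof of leakage, since slow venous blood can retain signal and capillary suppression is unreliable. Every candidate needs viewing in three planes and comparison with the other thalamus.

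She should not drop MPRAGE yet. Experience differs from lab to lab, and a more visible spot is not necessarily a more accurate outline. Two to four of her planned sessions should test the sequences at the same resolution and roughly the same length, taking turns to go first. She should judge contrast-to-noise between target and mirror region, outlines made blind, and false foci in the untreated hemisphere. Should the ranking flip with order, she needs another comparison at identical delays after injection.

I recommend scoring the holder with SPACE only if it leads in both orders. Failing that, she should use MPRAGE, adding baseline subtraction and vessel masking where needed.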